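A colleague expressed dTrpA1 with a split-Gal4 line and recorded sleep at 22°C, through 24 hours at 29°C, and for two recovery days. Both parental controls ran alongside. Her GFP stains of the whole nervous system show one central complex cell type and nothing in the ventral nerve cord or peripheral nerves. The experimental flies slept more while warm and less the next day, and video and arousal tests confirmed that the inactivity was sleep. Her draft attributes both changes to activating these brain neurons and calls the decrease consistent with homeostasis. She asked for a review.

Her reading is sound, and she can proceed with the usual analysis.

A decrease after induced sleep can mislead when a driver labels the ventral nerve cord as well as the brain. The brain cells may then induce sleep while cord cells cause the later drop, so two separate effects resemble one rebound. With such a driver, she would repeat the experiment with tsh-Gal80 to repress Gal4 in the cord and test whether each phase survived.

Her stains, however, cover the whole nervous system and show a single brain cell type. There is no cord expression to remove, so the extra crosses would have nothing to separate.

She should subtract each fly's baseline sleep from its sleep on the warm day, then subtract the mean change in each parental control from the mean experimental change. Doing the same for each recovery day accounts for the aftereffects of heat itself. She can report those effects with confidence intervals. Her wording should stay as it is, because the pattern fits homeostasis without proving it.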